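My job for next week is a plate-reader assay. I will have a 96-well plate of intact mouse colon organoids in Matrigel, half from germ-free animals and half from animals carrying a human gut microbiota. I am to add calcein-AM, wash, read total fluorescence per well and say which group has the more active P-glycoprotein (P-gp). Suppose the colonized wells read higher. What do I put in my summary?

Most people would start by calling the brighter wells weaker pumpers. But although colonized colon organoids look brighter in images, colonized mouse colon tissue has more P-gp. My reader has the same limits as a camera. The dye needs esterase cleavage to glow, so loading and hydrolysis count too. These organoids are also usually apical-in, pumping into a closed lumen that I read along with the cells. I will record the fluorescence difference, note that it cannot separate hydrolysis from efflux, and leave the P-gp comparison marked as unknown.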